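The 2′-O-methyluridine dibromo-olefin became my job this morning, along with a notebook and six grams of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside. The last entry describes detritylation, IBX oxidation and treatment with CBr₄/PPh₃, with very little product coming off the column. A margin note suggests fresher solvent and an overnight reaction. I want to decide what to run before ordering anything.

My usual response would be to dry everything and push harder, but that leaves the substrate unchanged. With its base unprotected, this uridine tends to form a polar product that extra time and heat do not convert. The sugar pucker may bring uracil within reach of the aldehyde, though that is only a proposal.

I will block N3 first, while the 5′-oxygen is masked and cannot be esterified. That takes benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine, for 3–4 hours at room temperature. After workup, I will detritylate for an hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3 equivalents), wash with bicarbonate and run a column. I want to see no imide NH and a benzoyl carbonyl around 168–170 ppm.

A pilot portion then gets IBX (2.5 equivalents) in acetonitrile for two hours in an 85 °C bath, behind a shield. The chilled, filtered and dried aldehyde goes into CBr₄ (2 equivalents) and PPh₃ (4), premixed in dichloromethane at 0 °C. After two hours at room temperature, I expect roughly 50% from the alcohol.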